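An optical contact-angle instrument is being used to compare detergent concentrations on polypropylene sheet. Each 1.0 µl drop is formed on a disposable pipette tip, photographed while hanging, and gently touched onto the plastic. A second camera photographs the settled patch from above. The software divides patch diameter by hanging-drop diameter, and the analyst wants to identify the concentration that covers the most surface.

The hanging outline encloses liquid volume V plus any bubbles trapped during pipetting. For a nearly spherical drop with air fraction φ, πD₀³/6 = V/(1 − φ). The software's ratio is therefore multiplied by (1 − φ)^(1/3) for a given patch. If stronger detergent traps more air, its score can fall while coverage improves. Evidence for that trend is limited, so inspect the photographs for bubbles.

Rank instead by overhead area A, at equal liquid volume and elapsed time. To normalise, divide √(4A/π) by (6V/π)^(1/3), here 1.24 mm, which air cannot inflate.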